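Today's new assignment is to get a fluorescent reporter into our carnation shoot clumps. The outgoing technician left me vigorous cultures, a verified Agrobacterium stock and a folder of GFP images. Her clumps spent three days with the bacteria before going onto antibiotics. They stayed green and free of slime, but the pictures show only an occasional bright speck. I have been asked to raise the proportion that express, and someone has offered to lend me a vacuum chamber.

The chamber can wait. When tissue is healthy and clean but barely expressing, I should first try giving it longer with the bacteria, since harsher inoculation may injure buds that only need time. Impatiens walleriana clusters behave this way, needing six or seven days instead of the customary two or three.

People stop early to avoid overgrowth, so I must control that another way. I will use agar-free filter paper moistened with about 40 µL of inoculation medium per 100 mm dish. On impatiens, that restrains the bacteria for as long as ten days.

I cannot assume carnation will follow suit. The impatiens evidence is narrow, and peony, for one, prefers about three days. I will set up three, five, six, seven and nine days, each with four dishes of ten clumps, and run it twice. Three weeks after inoculation, I will score GFP as a percentage of all clumps inoculated, noting browning, drying and overgrowth. I will keep the earliest transfer day that comes close to the best expression and still regenerates well.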